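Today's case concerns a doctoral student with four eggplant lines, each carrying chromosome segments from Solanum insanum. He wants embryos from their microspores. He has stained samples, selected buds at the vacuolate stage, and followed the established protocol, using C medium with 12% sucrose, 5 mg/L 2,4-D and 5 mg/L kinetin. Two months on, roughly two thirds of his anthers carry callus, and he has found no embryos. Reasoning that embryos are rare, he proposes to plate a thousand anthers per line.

What would the thousandth anther experience that the first did not? His staging is sound and the tissue is alive. What he has never varied is the induction medium, and that can determine whether an anther gives callus or embryos. Lines like his can produce direct embryos within a month once it is changed.

So write this down: 2.2 g/L MS with vitamins, which is half strength, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. There is no auxin. For each line, he should set three plates of 15 anthers on this beside three on C.

The handling goes as follows. Establish each line's best anther length by microscopy. Around 5.5 to 6 mm is a place to start looking. Take buds from young plants, refrigerate at 4 °C for 24 hours, sterilise their surfaces, and place the anthers with the concave face against the gel. Eight days in the dark at 35 °C come next, followed by 25 °C and a 16-hour day of diffuse light. When induction is over, subculture at 15-day intervals on 4.55 g/L R basal preparation with 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. Lift cotyledonary embryos onto the first recipe, leaving out its hormone.

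Watch from the first week, and section early globules to see whether they really are embryos. Keep separate columns for embryos and callus, and ignore the filament stump. Seedlings may appear by six weeks. Check their ploidy by cytometry and their homozygosity with markers heterozygous in the donor.

Only then should he scale up, dividing his embryo target by his normal embryos per anther.

I have two cautions. The evidence is limited to one family and one laboratory, so his comparison matters. And because salts, sugar, hormones and gel all change, he cannot credit zeatin riboside alone.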